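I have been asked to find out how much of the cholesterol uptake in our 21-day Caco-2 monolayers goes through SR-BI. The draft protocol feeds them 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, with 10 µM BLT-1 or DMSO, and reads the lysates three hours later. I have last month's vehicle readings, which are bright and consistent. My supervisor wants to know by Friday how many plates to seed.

Before counting plates, I need a probe that can see this receptor. Here I should expect BLT-1 to leave NBD at about 100% of vehicle, although it cuts 21-methylpyrenyl-cholesterol uptake by over 60%. More plates would only measure that null more precisely.

I'll order the pyrene probe and compare both at 5 µM in lipid mixtures with 2 or 5 mM taurocholate. A rise of tenfold or so at 5 mM would show dependence on micelles, while a small rise suggests that the probe bypasses them. Then I'll pilot BLT-1 with both and calculate replicates from the responsive probe's effect and variance.

Could NBD be my passive control? I can't assume so, since high-dose ezetimibe can lower its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages. I'll first check its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1.

The evidence is thin and labs disagree, so our own pilot must settle this. On Friday I'll propose that pilot.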